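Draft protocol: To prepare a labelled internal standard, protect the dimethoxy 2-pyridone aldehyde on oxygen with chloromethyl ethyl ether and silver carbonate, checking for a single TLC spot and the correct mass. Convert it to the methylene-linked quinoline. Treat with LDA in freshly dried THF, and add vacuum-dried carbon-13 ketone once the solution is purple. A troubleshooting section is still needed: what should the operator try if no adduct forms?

Comments: Moisture would normally head that section, but both solvent and ketone are dried. The weaker link is the opening step, which trusts a rule about competing sites while using an atypical partner. Such a rule can invert when the bond is made in another way, and a complete inversion looks every bit as clean as success.

Silver directs common alkyl halides to pyridone oxygen, but can place this group wholly on nitrogen. The reason is unproven, though oxocarbenium character probably contributes. The N-isomer passes both of your checks and turns purple on cue, yet does not add. An operator would keep repeating the lithiation and consuming labelled ketone.

The section should send the operator back to the protection, where an amine in DMF favours oxygen by about 4:1, on admittedly slender precedent. Better still, start that way.

1. Record carbon and HMBC spectra. A protecting methylene at 71–78 ppm, correlating to both carbons flanking nitrogen, means that the batch must be remade.
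2. Dissolve fresh pyridone in dry DMF at 0.3 M. Add diisopropylethylamine (2 equivalents), then chloromethyl ethyl ether (3 equivalents) with carcinogen precautions. Stir for 3 hours at room temperature.
3. Add water, extract with ethyl acetate and separate on silica. Advance the isomer with the signal near 91 ppm.
4. Rehearse with unlabelled ketone, using 1.2 equivalents of LDA at −78 °C for 90 minutes, then ketone for 5 hours.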